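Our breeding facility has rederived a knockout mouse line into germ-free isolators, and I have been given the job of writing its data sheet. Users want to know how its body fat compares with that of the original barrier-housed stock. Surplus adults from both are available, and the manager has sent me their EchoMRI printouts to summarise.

I cannot use these fat values for that comparison. The scanner may count a variable portion of the huge germ-free caecum as fat. Adjusting body weight leaves that error intact, and rescanning without the caecum can raise conventional readings. Instead, I will remove the caeca at the cull and have a blinded technician weigh interscapular brown, inguinal white and visceral white fat, using fixed boundaries. The sheet will compare those depots in grams. The artefact is untested in this line, so I will check the printouts against the depot totals.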